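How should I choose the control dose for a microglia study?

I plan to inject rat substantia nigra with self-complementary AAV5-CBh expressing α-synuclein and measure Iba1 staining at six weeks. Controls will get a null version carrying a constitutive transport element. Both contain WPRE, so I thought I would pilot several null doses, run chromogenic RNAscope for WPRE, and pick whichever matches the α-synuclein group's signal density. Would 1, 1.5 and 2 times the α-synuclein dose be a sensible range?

Best answer: Don't choose the dose by matching that stain. With these vectors at six weeks, the null gives lower WPRE density than the α-synuclein vector even at 1.5 times the dose. Its RNA might be less abundant for each genome delivered, or the preparation might be less potent. The cause is unsettled, so pale sections alone can't tell you that too little vector arrived.

Your pilot would push you toward a high control dose, which matters when microglia are the outcome. Some gliosis appears with the null at 1.5 times the dose. It isn't clear that this exceeds what the matched dose causes, but you can't assume the extra vector is harmless.

Use the pilot this way instead:

1. Titer both stocks by droplet digital PCR, confirm that replicate dilutions agree, and dilute to the same concentration. This fixes your input, although the staining gap will remain.
2. Inject equal volumes and map how far the WPRE signal extends. It should cover the nigra, and if you keep more than one dose, its extent should follow dose. Judged by eye, the null's spread reflects a higher dose even when its density doesn't.
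3. Because a weak lot could still spread well, take a few dose-matched rats per vector before degeneration starts. Compare their WPRE signal with vector DNA measured in midbrain tissue. Equal DNA supports equal delivery, without proving that every genome is active.

If the null animals have less DNA, treat that as underdelivery and examine the lot and your injections. If DNA and signal both match, density is a reasonable comparison at that early time point. If DNA matches and the null is still paler, run the microglia study at the matched dose and drop density as your measure of delivery.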